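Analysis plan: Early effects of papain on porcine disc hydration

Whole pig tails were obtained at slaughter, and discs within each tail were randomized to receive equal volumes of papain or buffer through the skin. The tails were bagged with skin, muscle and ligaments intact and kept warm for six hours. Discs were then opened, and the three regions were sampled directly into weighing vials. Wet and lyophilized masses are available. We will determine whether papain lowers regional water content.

The primary contrast will be papain minus buffer. We considered whether the controls could have gained water, as can happen when stripped discs swell freely in medium. In that setting, a swollen control outer annulus makes unchanged treated tissue seem dehydrated, and same-animal day 0 discs are required to separate the explanations. Here the discs stayed within intact tails and never contacted a bath, so that source of water is absent and two groups suffice.

The outcome will be water (%) = 100 × (wet − dry)/wet. We will analyze outer annulus, inner annulus and nucleus separately, with treatment as a fixed effect and tail as a random effect. Confidence intervals will be adjusted across the three regions. An interval wholly below zero will be reported as a reduction caused by papain relative to buffer. We will not infer the extent of digestion from hydration.

Because laboratories disagree about swelling in culture, any later extension to isolated discs should first check for it with a fresh-versus-buffer pilot.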